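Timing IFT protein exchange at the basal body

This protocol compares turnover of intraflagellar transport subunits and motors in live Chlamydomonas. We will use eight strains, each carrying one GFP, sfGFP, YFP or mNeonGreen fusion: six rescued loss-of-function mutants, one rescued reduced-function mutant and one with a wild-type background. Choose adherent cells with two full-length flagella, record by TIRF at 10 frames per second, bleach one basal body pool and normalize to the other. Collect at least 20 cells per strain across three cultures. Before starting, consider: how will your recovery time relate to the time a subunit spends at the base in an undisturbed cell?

A cell moved from culture to a coverslip settles, attaches by its flagella, waits and is then illuminated. Adhesion can stall some trains by coupling them to the glass through membrane glycoproteins. To change residence at the base substantially, however, this would have to alter train departure or pool size substantially. Freshly attached cells generally keep dispatching roughly one train per second, so the effect should be modest. A long wait under a drying coverslip, or an excessive bleach, could stop transport or trigger flagellar shedding, but both would show in the recording.

The subunit itself arrives, joins an assembling train, waits and leaves. Bleaching darkens its tag without ordinarily interrupting that sequence, and replacement over seconds is well sampled at 10 frames per second. The other pool corrects for imaging fade, while the large cell body reserve keeps incoming protein mostly fluorescent.

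In the reduced-function and wild-type backgrounds, the fusion may compete with untagged protein. That chiefly lowers brightness, changing the timing only if the fusion is retained differently.

Recovery should therefore be a reasonable estimate of residence at the base in an undisturbed cell, probably several seconds to roughly ten. For a nearly linear refill, as expected from a queue, time to plateau approximates the transit time. For exponential recovery, mean residence is the half-time divided by 0.69. Both describe the exchanging pool and are best measured in fresh mounts with train traffic continuing after the bleach.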